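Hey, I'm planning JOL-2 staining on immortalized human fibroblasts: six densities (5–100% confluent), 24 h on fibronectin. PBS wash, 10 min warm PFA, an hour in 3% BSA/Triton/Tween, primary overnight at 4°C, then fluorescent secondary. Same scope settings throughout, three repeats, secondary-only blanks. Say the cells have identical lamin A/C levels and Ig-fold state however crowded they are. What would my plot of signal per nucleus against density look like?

With the protein and its fold held constant, we need something in the procedure to track density before we get a slope. Fixation is one candidate, since crosslinking can mask epitopes. But even our confluent sample is a layer only micrometres thick. Formaldehyde crosses that in seconds and is in enormous excess over the protein, so every nucleus gets essentially the same ten minutes. Any masking should scale all six densities similarly, and we have no particular reason to expect otherwise.

Could the dense coverslips run short of antibody? We have perhaps 50,000–100,000 cells with a few million lamin molecules each, so roughly a few tenths of a picomole, not all of it accessible. Ordinary staining volumes supply around a picomole to several picomoles of primary. Unless we use a tiny, very dilute drop, depletion should be small, and an hour in detergent followed by overnight incubation gives ample access.

Then we have geometry. Crowded nuclei can be smaller in area and taller, so the same amount of lamin could give a somewhat higher mean pixel intensity. Integrating background-subtracted signal over the whole nucleus largely removes that effect.

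We should therefore get an essentially flat plot from 5% to 100% confluence, well above the secondary-only blanks, with scatter among nuclei and some offset between repeats. A large, reproducible decline would not be expected from this protocol under your assumptions.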